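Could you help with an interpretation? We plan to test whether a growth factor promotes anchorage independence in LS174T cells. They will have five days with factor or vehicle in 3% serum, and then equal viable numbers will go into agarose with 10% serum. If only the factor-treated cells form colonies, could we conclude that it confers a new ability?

Most people would worry about unequal proliferation in the flasks, but plating equal viable numbers covers that. I would look instead at the lean spell before a well-fed test. Cells keep the imprint of earlier conditions after a transfer. Acinetobacter bacteria from still and shaken starters, for instance, build different amounts of biofilm even when diluted to the same density.

Your flasks are the starters, and a weakened vehicle arm would inflate the apparent gain.

LS174T normally grows in agar, but hardly does so after five days in 3% serum, even with 10% in the gel. Nobody knows why. Keep your matched pair, and add vehicle and factor arms grown in 10% throughout. Subtract vehicle from treated colony efficiency at each serum level. An increase at both supports a broader gain, whereas one at 3% alone may only mean that an existing ability was preserved or restored.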